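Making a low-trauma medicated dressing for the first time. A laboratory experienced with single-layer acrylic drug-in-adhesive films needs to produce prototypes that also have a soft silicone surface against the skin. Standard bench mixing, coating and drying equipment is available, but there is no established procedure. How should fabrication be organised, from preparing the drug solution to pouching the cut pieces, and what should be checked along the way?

Make and thoroughly dry the acrylic layer, then coat the liquid silicone directly onto it and cure it there. Silicone cured separately and laminated can bond poorly and stay on the skin at removal. Treat these settings as starting points alongside the suppliers' instructions.

1. Dissolve the drug in a compatible solvent, often ethyl acetate, and blend it into the acrylic, calculating loading on dry solids. Let bubbles clear with the vessel closed, and prepare a placebo alongside.
2. Coat evenly onto release liner at 50 to 100 g/m² dry. Allow 10 minutes under extraction, then dry for 30 to 60 minutes at 60 to 80 °C, as the drug permits. Laminate to a heat-tolerant backing and check coat weight, residual solvent, assay and crystals. Aim for under 1% solvent so that the silicone cures properly.
3. Mix a medical two-part soft silicone adhesive at the specified ratio, vacuum degas it and use it within its pot life. Keep latex, sulfur, amines and tin compounds away.
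4. Secure the cooled acrylic flat, uncover it and coat with silicone at 150 to 200 g/m², checking by weighing punched discs. Around 100 g/m² is borderline for cure and bonding. Cure for 20 to 30 minutes at 80 °C. The gel should be tacky without smearing onto a nitrile glove. Try a small piece before committing whole sheets, since your drug or acrylic additives may inhibit the platinum cure.
5. Cool and roll on a low-density polyethylene or compatible fluorosilicone liner, avoiding ordinary siliconised liner. Rest for 24 hours, then confirm that the liner releases and the layers stay together when peeled from a test surface.
6. Die-cut away from the coating edges, recording positions. Check weight, assay after curing, content uniformity, tack, peel, residue and drug release against an acrylic-only control.
7. Heat-seal in labelled foil pouches with the liner on, and inspect the seals. Retest after one and four weeks at 25 and 40 °C, because drug can migrate into the silicone or crystallise.

Test release early, as continuous silicone can greatly slow delivery of some drugs, especially polar or ionised ones. If it does, or exudate must pass, use perforated or patterned silicone, with an absorbent construction for wet wounds. If the gel smears or the layers separate, check drying, silicone thickness and cure first. Failing that, try a silicone-coated perforated carrier film, which gives the acrylic a better surface to grip.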